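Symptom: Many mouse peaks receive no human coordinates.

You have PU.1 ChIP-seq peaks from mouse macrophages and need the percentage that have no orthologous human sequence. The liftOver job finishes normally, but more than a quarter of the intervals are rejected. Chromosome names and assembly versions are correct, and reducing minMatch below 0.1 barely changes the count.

Relaxing the threshold cannot restore regions that the chains omit, yet another alignment may contain many of them. Look up every peak in an independently constructed multispecies alignment, such as mammalian EPO, using matching assemblies. One base aligned to a human base counts as a placement. Label a peak non-alignable only if this lookup and liftOver at 0.1 both fail. Similar success rates do not make the sources redundant, because their misses differ. The rejected group may roughly halve, but support for that amount is limited, so count your own rescues and spot-check their flanking genes.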